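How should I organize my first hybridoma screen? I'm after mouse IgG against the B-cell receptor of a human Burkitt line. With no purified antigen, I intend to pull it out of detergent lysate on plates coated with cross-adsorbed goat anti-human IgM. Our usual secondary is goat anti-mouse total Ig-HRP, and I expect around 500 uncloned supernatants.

Start by running irrelevant mouse IgM and IgG at supernatant strength, with and without lysate. In this format IgM producers score even with adsorbed reagents, so picking by color carries false hits forward. If the IgM control is positive, add a parallel protein G-HRP screen on F(ab')2 capture (intact goat IgG binds protein G). It removes all IgM signals, including genuine ones. Keep your usual secondary too, as it covers mouse subclasses better. Isotype hits before dropping any, retest without lysate, and move lysate-dependent IgGs into specificity testing.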